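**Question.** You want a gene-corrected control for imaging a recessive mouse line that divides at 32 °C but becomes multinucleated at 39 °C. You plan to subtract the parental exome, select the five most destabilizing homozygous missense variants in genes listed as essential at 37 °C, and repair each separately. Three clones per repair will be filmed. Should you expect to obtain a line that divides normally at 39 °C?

**Model answer.** The plan selects candidates by resemblance to a familiar kind of cause before testing any. When some real causes lack that resemblance, they are missed systematically, however many replicates follow. Immunologists meet this when identifying Thetis cells by the marker RORγt: one subset makes so little that many genuine members go uncounted.

Here the required markers are a missense change and essentiality. They suit a protein that is always needed and fails when warmed, and if that is the cause, a repair may work. If heat instead creates a need for an otherwise dispensable protein, all fifteen clones will remain defective, and the editing may be blamed. Loss of DIAPH3 can act this way in mouse cells, but one gene gives no basis for quoting odds.

A complete null can therefore be temperature-sensitive, and dispensability at 37 °C must not lower a gene's rank. Retain new homozygous or hemizygous nonsense, frameshift and canonical splice variants alongside missense changes. Stain DNA, tubulin and actin after a day at each temperature, and favor genes involved in the failing stage or neighboring processes. Test both kinds of candidate by complementation, then repair the gene whose wild-type cDNA rescues while its mutant cDNA does not.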